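This method is for testing mouse muscle regeneration after Pax7-CreERT deletion of CaMKIIδ/γ or another target in satellite cells. The usual design gives tamoxifen, waits and injures once. However, CaMKII protein can persist in quiescent satellite cells three months after tamoxifen. A single injury could then understate the gene's role, although cell division might dilute the protein before it is needed.

The protein may be long-lived, or the residual signal may come from unrecombined or contaminating cells. Separately, existing fibers keep their intact genes and gain knockout nuclei only through fusion.

Before choosing a design, measure recombination and protein after tamoxifen in freshly sorted satellite cells from the uninjured and once-regenerated legs of the same knockouts, alongside controls. Avoid culturing them, which could itself lower the signal, and correct poor recombination or purity first.

If protein persists despite recombination and falls only after regeneration, the first thing to try is two injuries, piloted against one. One way to do this is as follows:

1. Give intraperitoneal tamoxifen on six consecutive days from four weeks of age, then weekly until twelve weeks of age.
2. At twelve weeks, inject the gastrocnemius with 10 µM cardiotoxin, using 3 µl at each of ten sites.
3. Allow eight weeks of regeneration. In a separate cohort, confirm protein loss by western blot of satellite cells from the regenerated muscle, and measure fiber size and Pax7-positive cell numbers to detect deficits left by the first repair.
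4. Reinjure the same muscle in the remaining mice, and measure fiber cross-sectional area 14 days later.

Include identically treated Cre-negative floxed littermates and Cre-only controls.

Compared with Cre-negative littermates, young female CaMKIIδ/γ knockouts on this schedule have less CaMKII in myoblasts cultured after the first injury, and smaller gastrocnemius fiber area after the second. Plan group sizes for an area deficit of roughly 10–15%. Both satellite cells and fibers carry knockout nuclei by then, so smaller fibers do not establish a satellite-cell-specific defect.

For males, older mice, or other muscles, injuries, Cre drivers or targets, check protein in uninjured satellite cells before spending eight extra weeks. If it is already gone and the question does not require depletion in fibers, use one injury.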